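In mice with abundant amyloid plaques, total hippocampal GFAP coverage can fall below wildtype while coverage by large GFAP-positive clusters rises. Anyone measuring only the total can therefore mistake focal astrogliosis for none. Results differ between labs, so check the pattern in your own tissue.

Any regional total can hide opposite changes in its parts. Coverage can fall across the cornu ammonis (CA), for example, while rising in its stratum lacunosum-moleculare (SLM).

Astrocytes may gain GFAP near plaques and lose it elsewhere, but stronger wildtype staining, through chance or tissue processing, could also explain the fall. Either way, measure both total and clustered coverage:

1. Sample 7–8 sections from bregma −1.34 to −3.80 mm. Outline the whole hippocampus, dentate gyrus, CA and SLM.
2. Apply one fixed threshold per cohort to 8-bit images. The positive percentage of each region is its total coverage.
3. Remove objects below 1400 µm² from the same mask with ImageJ's Analyze Particles, then measure again for clustered coverage. This cutoff is for DAB-stained 40 µm sections imaged at 10×.
4. Report both measures, with one value each per animal and region.

This reveals increases that the total misses, at the cost of extra tracing and more statistical comparisons. Wildtype signal also passes the filter, so co-stain for amyloid before calling clusters plaque-associated.

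The reversal can occur in unstressed ten-month-old male APPswe/PS1dE9 mice, but shouldn't be assumed, since total coverage more often rises in APP/PS1 mice. Age and rearing may matter. The total can match wildtype when plaques are few, or when both genotypes have had early-life stress, which can lower wildtype coverage. In similar models, take both measures by default, because they need only your existing images.

To check your result, analyse plaque-bearing and wildtype sections stained together, blind to genotype. Try three nearby thresholds and cutoffs of 700, 1400 and 2800 µm². If the direction changes with the settings, overlay the masks on the originals and try correcting the segmentation or staining before interpreting either measure.

Total coverage is the right measure when you only need the GFAP-positive area, or when changes are confirmed to be spatially uniform. It is also enough to detect gliosis wherever it clearly rises. If neither measure differs, confirm plaque burden and sample size before concluding that gliosis is absent. If clustered coverage consistently rises while the total is flat or lower, report both and treat the pattern as evidence of focal astrogliosis.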